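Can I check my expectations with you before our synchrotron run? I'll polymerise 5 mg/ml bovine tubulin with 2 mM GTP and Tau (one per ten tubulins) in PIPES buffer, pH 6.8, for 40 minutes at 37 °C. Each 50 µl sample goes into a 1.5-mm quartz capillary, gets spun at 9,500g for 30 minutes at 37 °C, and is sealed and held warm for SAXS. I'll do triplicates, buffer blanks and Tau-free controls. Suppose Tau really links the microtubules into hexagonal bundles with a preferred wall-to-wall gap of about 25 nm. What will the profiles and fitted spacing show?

Let's follow the tubulin. We start at roughly 45 µM, well above the critical concentration with Tau present, so most becomes microtubules. Some remains as dimers or oligomers, and some sticks to the pipette, costing us intensity without changing the spacing. Cooling during transfer would depolymerise the microtubules, so that step needs to be warm too.

In the spin, bundles collect at the bottom with their bound Tau, while free protein mostly stays above. Could we be forcing the packing? The pellet is certainly under load, but that load disappears before measurement. To mislead us, the bundles would have to remain jammed or collapse irreversibly. With a preferred gap maintained by flexible Tau, we expect this modest spin mainly to remove liquid between bundles, with elastic compression relaxing afterwards. The Tau-free pellet tests whether spinning alone produces the same order, and stable peak positions over time would argue against lingering compression.

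Next, the pellet waits and consumes GTP. We start with about a fortyfold excess, and ongoing hydrolysis depends mainly on polymer turnover, which Tau suppresses. Depletion could matter after many hours, but is unlikely to in a prompt measurement.

Finally, the beam passes through the pellet, and we see lattice peaks multiplied by the hollow-cylinder form factor. A 25 nm gap plus a 25 nm outer diameter gives a centre-to-centre spacing, a, of 50 nm. The first peak is at q = 4π/(√3a), or about 0.145 nm⁻¹.

So we should see hexagonal peaks near 0.145, 0.25, 0.29 and 0.38 nm⁻¹, in the ratios 1:√3:2:√7. Finite bundle width will broaden them, and the second may be weak because it lies near a form-factor minimum. The fit should return about 50 nm between centres and about 25 nm between walls. Tau-free controls should show mainly the form factor, perhaps with a broad crowding peak, but no comparable lattice.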